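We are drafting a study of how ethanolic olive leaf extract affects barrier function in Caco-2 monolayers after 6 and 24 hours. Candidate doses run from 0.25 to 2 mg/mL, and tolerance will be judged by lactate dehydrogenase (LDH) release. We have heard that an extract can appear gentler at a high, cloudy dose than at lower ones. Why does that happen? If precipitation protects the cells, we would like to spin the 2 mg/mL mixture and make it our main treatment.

**Rationale.** The cause is not established. The reversal is known for ethanolic Achyrocline satureioides extract on the TC7 clone, and olive leaf needs its own test. Precipitation might spare cells, or concentrated polyphenols might suppress the assay and conceal damage. Spinning should not be expected to change the reading, so it will not qualify a dose.

**Measurements.** We will test twofold steps from 2 down to about 0.03 mg/mL at both times, in phenol red-free medium with constant ethanol. Controls will be medium alone, vehicle and full lysis. Release will be 100 × (treated − vehicle) / (lysis − vehicle).

Each dilution, and vehicle, will also be added to a fixed amount of lysate. If extract lowers that signal, dye exclusion will replace LDH. The fall in cell-free absorbance at 370 nm after a 4-minute low-speed spin will estimate precipitation.

**Decision.** Reading upward, we will stop at the first dose exceeding 10% release, extending the series downward if the lowest fails. LDH will be repeated in the barrier wells. The main treatment will be the highest tested dose below that first failure, and 2 mg/mL qualifies only if it and every lower dose pass.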